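When a measurement places molecules along a single scale, different ones can arrive at the same point, and we tend to record only the one we were looking for.

The protease SPRTN, stimulated by short blunt DNA duplexes, mainly snips a small piece off histone H1. The remainder can run with uncut H1 and retains most antibody sites, so a blot suggests that nothing has happened.

Likewise, certain enzymes lengthen chains with neutral and charged units in turn. These pull short chains in opposite directions on an anion-exchange column, and products can leave together with the starting material. In both examples, a mixture passes for one familiar substance.

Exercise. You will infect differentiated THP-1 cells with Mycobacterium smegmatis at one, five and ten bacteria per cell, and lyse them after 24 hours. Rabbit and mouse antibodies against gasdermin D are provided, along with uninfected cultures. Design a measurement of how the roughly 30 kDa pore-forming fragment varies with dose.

Solution. The target is defined by size among potential relatives, so others could be counted with it. Its band corresponds to the H1 band or the starting-material peak. There, overlap hides activity. Here the expected species is the product, so overlap would exaggerate activation and could distort the dose curve.

These infected cells can give two bands at 30–32 kDa. Two different antibodies detect both, but only the upper matches the pore-forming fragment. No new label or separation principle is needed, since a careful gel resolves them. Make a reference by giving differentiated THP-1 cells 100 ng/mL LPS for four hours and 20 µM nigericin for 30 minutes. Load 20 µg of reference, infected and uninfected lysates on one 12% Bis-Tris gel, run it well out and expose briefly. Plot only the band matching the reference, divided by actin, against dose.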